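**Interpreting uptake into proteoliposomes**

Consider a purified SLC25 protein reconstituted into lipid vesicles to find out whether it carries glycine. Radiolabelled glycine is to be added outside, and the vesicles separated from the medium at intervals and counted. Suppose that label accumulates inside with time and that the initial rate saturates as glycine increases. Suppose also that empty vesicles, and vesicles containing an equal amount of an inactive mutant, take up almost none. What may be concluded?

Glycine needs special care when the evidence is a small rise in melting temperature. At 10 to 50 mM it stabilizes mitochondrial carriers with unrelated substrates, so such shifts must be compared across family members. This experiment, however, measures movement into vesicles, and stabilization alone would not put label inside them. The empty vesicles control for leakage, the mutant ties uptake to a functional protein, and saturation is as expected for a carrier.

Subtract the empty-vesicle background, fit the initial rates to v = Vmax[S]/(Km + [S]), and conclude that the protein transports glycine.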